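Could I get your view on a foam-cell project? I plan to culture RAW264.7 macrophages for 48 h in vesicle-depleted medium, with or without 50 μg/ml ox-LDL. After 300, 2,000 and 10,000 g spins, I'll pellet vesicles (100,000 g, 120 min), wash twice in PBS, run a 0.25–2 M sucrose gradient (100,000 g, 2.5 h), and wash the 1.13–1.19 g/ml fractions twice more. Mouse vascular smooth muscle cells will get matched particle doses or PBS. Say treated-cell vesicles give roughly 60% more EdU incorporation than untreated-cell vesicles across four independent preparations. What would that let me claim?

The alternative I'd weigh first is ox-LDL travelling with the vesicles, since it is present in only one arm and can itself stimulate smooth muscle proliferation. That generally takes around a microgram per millilitre or more, so an appreciable amount would have to survive your purification.

Some will enter the first pellet, especially as aggregates. However, ox-LDL is mostly lighter than about 1.10 g/ml, and aggregation doesn't itself raise its density. Your gradient is short for reaching equilibrium, but with top loading, light particles should stay above the fractions you collect. You also have four washes. As a rough estimate, 100 ml of medium starts with 5 mg of ox-LDL. Even if the initial spin and each wash retained a tenth, only about 50 ng would remain, before counting uptake by the macrophages or the gradient. A little could ride on vesicle surfaces, but carryover is unlikely to explain a 60% increase. Processing cell-free ox-LDL medium alongside would document the removal of free material, though your design doesn't hinge on it.

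You could claim that, particle for particle, vesicles from ox-LDL-treated RAW264.7 macrophages stimulate about 60% more DNA synthesis in cultured mouse smooth muscle cells than vesicles from untreated macrophages. The PBS arm will show how each compares with baseline. Add cell counts if you want to say proliferation, and call them small extracellular vesicles, since density doesn't establish an exosomal origin. Identifying the responsible RNA, protein or lipid would be the next project.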